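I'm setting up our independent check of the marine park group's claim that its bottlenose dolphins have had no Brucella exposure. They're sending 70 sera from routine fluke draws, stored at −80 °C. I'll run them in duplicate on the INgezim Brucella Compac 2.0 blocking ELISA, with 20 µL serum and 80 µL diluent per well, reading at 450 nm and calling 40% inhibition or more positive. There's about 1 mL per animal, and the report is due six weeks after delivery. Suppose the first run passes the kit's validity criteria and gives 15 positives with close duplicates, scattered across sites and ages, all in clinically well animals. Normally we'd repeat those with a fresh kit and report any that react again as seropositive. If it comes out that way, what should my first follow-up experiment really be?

Fifteen of 70 is 21%, enough to contradict the park outright, so we need a follow-up that could show us wrong. Close duplicates argue against random pipetting error, and valid controls make a failed kit unlikely. A fresh kit mostly tests those explanations again, while anything inherent in the sera would simply repeat. Storage at −80 °C is no concern. Good health doesn't clear the animals, since Brucella infection can be silent, and the scatter across sites and ages fits either longstanding exposure or assay background.

What haven't the kit controls tested? They don't tell us how negative dolphin serum behaves. A blocking format needs no dolphin-specific conjugate, but anything that hinders the monoclonal antibody's binding counts as inhibition. Our 20 µL in 100 µL is a 1:5 dilution, and the 40% cutoff comes from livestock, where the working dilution itself depends on species. With serum that concentrated, nonspecific blocking could push unexposed dolphins over the line on every run.

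Antibodies to organisms with a similar O-polysaccharide, such as Yersinia enterocolitica O:9, are also possible. But nothing here points to them, and another smooth LPS test could share that cross-reaction. The serum concentration is something we chose and can test directly. Duplicates at 1:5, 1:10, 1:20 and 1:40 take just 75 µL per animal and fit easily within six weeks.

Dilution weakens real antibody too, so turning negative at 1:10 would not alone prove a false positive. We need dolphin reference sera for comparison. If known negatives approach 40% at 1:5 and our reactors fall away alongside them, background is the likely explanation. Inhibition that stays well above the negatives supports antibody.

I'm confident this tells us more than a repeat, though an artefact remains only a risk. We should first titrate the 15 reactors from 1:5 to 1:40 beside independently established negative and positive dolphin sera, including a weak positive, and call them unconfirmed reactors meanwhile.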